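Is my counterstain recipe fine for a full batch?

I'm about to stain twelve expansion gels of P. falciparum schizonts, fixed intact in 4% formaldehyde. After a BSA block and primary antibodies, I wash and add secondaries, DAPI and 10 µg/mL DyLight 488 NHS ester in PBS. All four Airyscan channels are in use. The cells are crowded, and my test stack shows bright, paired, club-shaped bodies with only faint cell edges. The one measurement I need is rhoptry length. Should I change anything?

No, carry on with that recipe.

The buffer would be a concern if you needed to outline cells or separate packed nuclei. For those jobs, you would put 3% BSA in the dye solution, which shifts the pattern towards the red cell, parasite and nuclear membranes. That signal can then be subtracted from DAPI to help distinguish adjoining nuclei.

You are only measuring rhoptries, however. They are protein-dense, which is exactly what the ester emphasises in plain PBS, and your paired clubs fit that description. Faint edges are expected and cost you nothing here. Your block is also harmless, because blocked gels still give the density pattern when the dye goes on without BSA.

Stain for the usual 2.5 hours at room temperature, gently shaken and protected from light. Do your three 10-minute washes in PBS with Tween-20, then re-expand in water. Measure each rhoptry in 3D and divide its length by your measured linear expansion factor. Note that the diluent was PBS, so that others can interpret the images.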